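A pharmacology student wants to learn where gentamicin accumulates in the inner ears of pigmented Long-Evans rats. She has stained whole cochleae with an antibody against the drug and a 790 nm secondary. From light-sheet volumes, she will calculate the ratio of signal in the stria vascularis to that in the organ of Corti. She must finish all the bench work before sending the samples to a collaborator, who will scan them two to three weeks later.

She should clear in ethyl cinnamate, moving the cochleae into it directly after ethanol dehydration, leaving them at least overnight and storing them dark at room temperature. She should avoid rocking, which can rupture the organ of Corti.

Question 1: Why not use dibenzyl ether, if her dye survives in it?

Answer: Dye survival says nothing about tissue background. After one to two weeks in that solvent, the stria can emit more nonspecific light than true signal, particularly at 790 nm. Her numerator would rise and mimic drug accumulation.

Question 2: What if the pigment left by ethyl cinnamate hides her target?

Answer: She should check this on one sample first. If it does, she must rearrange the schedule so that batches are cleared in dibenzyl ether and each is scanned within a week.

Question 3: Can she assume these time limits apply to rats?

Answer: No, they are qualitative and come from one mouse strain. She should have controls without primary antibody imaged at intervals, and limit storage to the period before their strial intensity rises.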